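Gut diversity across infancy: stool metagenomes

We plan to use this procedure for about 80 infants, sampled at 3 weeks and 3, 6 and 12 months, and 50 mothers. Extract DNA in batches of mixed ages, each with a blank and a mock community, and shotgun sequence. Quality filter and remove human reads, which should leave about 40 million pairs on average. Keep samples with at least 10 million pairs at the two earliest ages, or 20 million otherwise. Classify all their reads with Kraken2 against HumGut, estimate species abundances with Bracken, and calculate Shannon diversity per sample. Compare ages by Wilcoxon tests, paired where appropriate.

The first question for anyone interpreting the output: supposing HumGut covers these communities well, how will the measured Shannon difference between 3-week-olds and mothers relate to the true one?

The unequal depth thresholds are the first thing I would consider, since the mothers must have at least 20 million pairs while the youngest infants can pass with 10 million, and deeper sequencing finds more rare species. Shannon diversity, however, weights species by abundance. At 10 million pairs, a species making up one part in 100,000 still yields about 100 pairs. Even 200 missed species at one part per million each would contribute only about 0.003 in natural-log units. The true gap is likely to be roughly 1.5 to 2.5, with infants dominated by a few species and mothers carrying a much more even mixture. Depth would have to hide several percent of the community to matter, and here it will hide a tiny fraction of that. Raw species counts would be sensitive to depth, but Shannon has long since levelled off.

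Classification could also add diversity, because Kraken2 and Bracken can assign some reads from an abundant species to its relatives, for example among bifidobacteria or enterobacteria. As a rough illustration, scattering 1% of reads over 100 false species adds about 0.1. This affects mothers too, so it partly cancels, and with good reference coverage it should only modestly alter the gap.

Finally, early stool can yield little microbial DNA, allowing reagent contaminants to inflate its diversity. By three weeks, though, stool is normally densely colonised, and contaminants are unlikely to reach the percent levels needed. Your blanks and mixed-age batches cover this, while the mock community will reveal substantial lysis or assignment problems.

I would expect the measured difference to track the true one closely in direction and approximate size, with 3-week-olds clearly less diverse than mothers and any error probably within a few tenths of a Shannon unit. Unequal read counts will contribute almost nothing, so you can use all the reads as planned, without rarefying for this comparison.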